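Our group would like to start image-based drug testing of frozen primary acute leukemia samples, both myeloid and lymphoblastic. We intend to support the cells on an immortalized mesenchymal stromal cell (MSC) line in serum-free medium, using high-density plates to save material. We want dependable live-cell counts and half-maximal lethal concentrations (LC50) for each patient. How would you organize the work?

Build the workflow around looking at the wells that contain patient cells. On hTERT-immortalized MSC in fresh AIM-V in 1536-well plates, thawed pediatric leukemia samples can make a healthy monolayer detach, for reasons that are unknown. Stroma-only wells stay intact, so the obvious control won't warn you.

1. Prepare conditioned medium for a pilot. Take separate dishes of MSC at 70% confluence, rinse them with PBS, and give them AIM-V for three days. Collect the medium, centrifuge it, and use it directly.

2. Thaw one aliquot, choosing a troublesome sample if you know of one. Suspend half in fresh medium and half in conditioned medium.

3. Seed replicate wells on one plate. In the 1536-well format, add 5,000 cells in 2 µL to the 4 µL already on the MSC, so that conditioned medium makes up one third. Give stroma-only wells the same additions without cells.

4. Image at 24 and 96 hours. Strong detachment starts as holes within a day and finishes as dense mixed clumps. If it occurs only in fresh-medium cocultures, conditioning works for that sample. If nothing detaches, try more samples, as even one patient's aliquots can differ.

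5. Where both layers hold, compare day-four survival and LC50. Expect similar survival, and LC50 agreement comparable to independent repeats.

6. Use conditioned medium for acute myeloid samples that cause detachment. It reduces the problem markedly, with an occasional strong case remaining. For other leukemias, treat it as the first thing to try and run the paired comparison. Do that comparison also if you use different feeders, serum, or larger or coated wells.

7. In every subsequent screen, inspect cocultures before dosing and at readout.

Most screens will hold in fresh medium, and you can read those normally. When one detaches strongly, withhold its counts and potencies and repeat it in both media.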